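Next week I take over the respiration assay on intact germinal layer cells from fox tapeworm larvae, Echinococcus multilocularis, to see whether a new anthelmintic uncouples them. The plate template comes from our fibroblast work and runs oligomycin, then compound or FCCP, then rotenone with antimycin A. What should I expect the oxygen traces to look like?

Oxygen use in these cells can stay unchanged after rotenone and antimycin A even while the mitochondria are active. I expect a rise with FCCP, but cannot count on the final drop, though the evidence for that insensitivity is slight and from one strain.

I'll test normal and tenfold inhibitor doses against fibroblasts. A lowered plateau that FCCP cannot raise permits subtraction. If only fibroblasts respond, subtracting would erase real respiration, so I'll compare each well's rise over its pre-injection rate with vehicle and confirm lost membrane potential with TMRE.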